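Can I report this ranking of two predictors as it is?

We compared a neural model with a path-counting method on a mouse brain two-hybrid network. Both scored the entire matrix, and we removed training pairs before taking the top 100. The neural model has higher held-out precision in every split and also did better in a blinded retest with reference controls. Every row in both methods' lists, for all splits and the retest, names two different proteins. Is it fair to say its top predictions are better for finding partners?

Best answer: The useful detail is that every listed pair contains two different proteins. Scoring an entire matrix can cause trouble when a model packs its top ranks with self-pairs, because homodimers are far more frequent per candidate and confirm readily in new assays. Its precision then says little about finding partners.

Your lists contain none. Masking the diagonal would leave the same 100 pairs in each, with exactly the same precision, so go ahead with the comparison you have.

For each method, report held-out hits divided by 100 and show the variation across splits. For the retest, give positives/(positives + negatives), the counts and a confidence interval, alongside your reference controls. List failed tests and autoactivators separately. As in any network benchmark, a degree-product baseline will help readers judge how much comes from well-connected proteins.

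Provided the gap is larger than the uncertainty, you can say that the neural model's top 100 predictions find partners more reliably on this network. Every hit behind that statement joins one protein to another.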